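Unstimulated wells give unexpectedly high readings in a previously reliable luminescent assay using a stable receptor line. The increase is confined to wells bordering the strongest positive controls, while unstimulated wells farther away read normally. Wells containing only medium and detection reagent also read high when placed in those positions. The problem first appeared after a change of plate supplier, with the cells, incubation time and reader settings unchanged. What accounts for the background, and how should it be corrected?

This is optical crosstalk, with light from the brightest wells reaching the detector while their neighbors are read. High readings in cell-free wells exclude a biological cause, and the timing suggests that the new plates have more translucent walls or a different height that lets light leak over the rims.

Going back to the original plates is the simplest correction. To confirm, put one bright well among reagent-only wells in each plate type, read, then remove the bright liquid and reread. Crosstalk disappears immediately, whereas signal from splashed material remains. Subtract a distant blank and express the neighboring signal as a percentage of the bright well. Even 0.1% doubles a baseline that is a thousandfold dimmer.

If you can't switch back, these are the useful options:

- Choose opaque, solid-bottom white plates. Black plates reduce crosstalk further if you can afford roughly tenfold less signal.
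- Enter the new plate dimensions, optimize the read height, and fit the reader's luminescence aperture if it has one.
- Leave an empty row or column around the positive controls, remembering that strong hits will also affect their neighbors.

Lowering gain or integration time won't help, because the leaked fraction stays the same. Use software crosstalk correction only after calibrating it on the new plates, and retest any apparent hits that sat beside bright wells.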